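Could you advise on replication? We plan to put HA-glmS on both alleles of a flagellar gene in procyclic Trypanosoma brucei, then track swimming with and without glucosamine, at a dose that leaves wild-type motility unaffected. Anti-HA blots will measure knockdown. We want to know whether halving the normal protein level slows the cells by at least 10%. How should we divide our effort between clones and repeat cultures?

Most people would ask first about glucosamine toxicity, but your dose leaves wild-type swimming alone.

I'd look instead at what all your replicates have in common, which is the edit. If building a regulatable gene changes its resting output, each repeat reproduces the offset, and you get tighter error bars around a mislabelled dose.

Should your tagged cells start at twice normal, halving their HA signal would merely restore the wild-type amount. You could then report, very precisely and without grounds, that half the protein supports full speed.

In Plasmodium, this cassette can more than double expression with no glucosamine present. That effect is unexplained and thinly documented, so in trypanosomes it is only something to check.

Spend your first cultures on four arms: unmodified parent and tagged cells, each treated and untreated. Use two or three independent clones and at least three biological replicates, harvested at matched density. Measure swimming throughout, and quantify the protein with an antibody to its native portion or by targeted mass spectrometry. Size the main experiment from that pilot's variation, once the treated clones reach half of the untreated parent's level.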